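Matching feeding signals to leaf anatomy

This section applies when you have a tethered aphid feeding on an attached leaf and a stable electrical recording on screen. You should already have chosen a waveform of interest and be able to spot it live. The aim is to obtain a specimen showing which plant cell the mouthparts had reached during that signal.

1. Rotate leaf and tether together until the aphid hangs underneath, so that the blade shelters it.
2. Pour liquid nitrogen on the upper surface, because striking the insect tends to tear it away with its stylets.
3. Record throughout, to confirm that the waveform lasted until freezing.
4. Freeze at least two or three leaves per specimen needed, because half to two thirds will lack stylets anyway.
5. Check retention and preservation on your own material, because the benefit is unmeasured, experience covers small aphids on thin melon leaves, and thicker tissue may freeze too slowly.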